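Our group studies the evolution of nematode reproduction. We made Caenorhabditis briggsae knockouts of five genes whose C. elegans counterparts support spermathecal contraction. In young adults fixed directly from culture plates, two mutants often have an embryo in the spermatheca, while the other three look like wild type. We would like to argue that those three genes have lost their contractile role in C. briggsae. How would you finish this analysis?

Before claiming a loss of function between species, watch those three mutants ovulate while held still. In C. elegans, normal occupancy in freely moving animals can coexist with failure of most transits under immobilization. Locomotion may help force embryos through, and it could do the same in C. briggsae. The evidence is narrow even in C. elegans, so check directly.

Try 5% agarose pads with 0.05 µm polystyrene beads, adjusting the mount until wild-type C. briggsae almost always complete transit. For each genotype, film first ovulations in about ten live young adults, taking one DIC frame per second until exit or for 30 minutes. Ten animals leave roughly a 3% chance of seeing no failures when the true rate is 30%. Count retained or backward-moving embryos as failures, compare with wild type by Fisher's exact test, and also compare entry, dwell, and exit times.

A mutant that fails here is defective under immobilization, which could include sensitivity to mounting. Reserve your divergence argument for genes whose counts and movies are both normal.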